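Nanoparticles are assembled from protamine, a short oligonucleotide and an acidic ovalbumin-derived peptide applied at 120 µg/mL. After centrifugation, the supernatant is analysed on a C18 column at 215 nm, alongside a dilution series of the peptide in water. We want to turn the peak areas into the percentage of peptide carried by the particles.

Write the peak area as A = krC, where k is the detector response, C is concentration and r is the fraction eluting in its own run. An acidic peptide can linger until the next injection, particularly without protamine, even under stronger gradients. Water standards thus have one fraction, r₀, and supernatants with leftover protamine have another, r₁.

Treating both as constants, calibration returns C × r₁/r₀. For true fractional loading L, it follows that:

Apparent loading = 1 − (1 − L) × r₁/r₀.

If r₀ were 0.9 and r₁ were 1, a true 25% would appear as about 17%.

The bias vanishes when both fractions approach one, which protamine promotes. So add 10 µL of 1.5 mg/mL protamine to 190 µL of each standard and each particle-free supernatant, giving 75 µg/mL added. Using pre-spike concentrations in µg/mL, loading (%) = 100 × (1 − C/120).

That dose rests on one peptide and one instrument. Verify clear mixtures, resolved peaks, negligible peptide in a protamine-only blank after the highest spiked standard, and constant area up to the highest total protamine expected.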